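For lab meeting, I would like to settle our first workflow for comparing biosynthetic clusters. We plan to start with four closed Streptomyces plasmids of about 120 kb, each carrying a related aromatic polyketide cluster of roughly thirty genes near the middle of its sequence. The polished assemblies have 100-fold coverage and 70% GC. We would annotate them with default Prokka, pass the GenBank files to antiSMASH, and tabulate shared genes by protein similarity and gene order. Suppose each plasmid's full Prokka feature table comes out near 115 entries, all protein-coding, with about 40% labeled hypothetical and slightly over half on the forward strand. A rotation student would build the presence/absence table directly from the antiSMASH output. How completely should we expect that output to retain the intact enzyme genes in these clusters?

We could lose an intact enzyme gene either because Prokka never calls it or because antiSMASH leaves it outside the reported region. The first matters because antiSMASH uses the supplied coding features and won't ordinarily fill gaps.

Prokka can discard a real coding sequence that overlaps a predicted RNA, so a spurious tRNA in GC-rich DNA could silently remove an enzyme. But our full feature tables contain only protein-coding entries. With no RNA or repeat features, there is nothing to trigger that exclusion.

Could gene calling itself struggle? At 70% GC we get long spurious reading frames and some uncertain starts, and 120 kb is a modest training set for Prodigal. Still, 120 kb ÷ 115 is about 1.04 kb per gene, normal for Streptomyces, and the strand balance is unremarkable. That can't prove every gene is present, but it argues against widespread loss, and the likeliest misses are very short genes rather than full-length enzymes. Polished assemblies at 100-fold coverage also make artificial frameshifts unlikely.

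The 40% labeled hypothetical costs us nothing, since those proteins keep their sequences, antiSMASH searches them with its own profiles, and we are comparing by similarity rather than name.

That leaves boundaries. Our clusters sit mid-sequence on closed plasmids, so the sequence ends won't split them. Thirty genes at roughly 1 kb each span about 30 kb, and antiSMASH extends tens of kilobases on either side of a type II polyketide core, keeping all annotated genes within that region. We are more likely to gain unrelated neighbors than to lose cluster members.

We should therefore expect essentially all the intact enzyme genes to be retained, with high confidence. We can run the workflow as proposed and have the student build the table directly from the antiSMASH output.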